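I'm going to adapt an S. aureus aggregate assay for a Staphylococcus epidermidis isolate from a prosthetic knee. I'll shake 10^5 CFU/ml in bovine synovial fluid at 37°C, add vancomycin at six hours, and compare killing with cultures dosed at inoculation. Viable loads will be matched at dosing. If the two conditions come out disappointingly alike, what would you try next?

Most people would blame unequal cell numbers, but your matched loads take care of that. What catches my eye is a waiting time borrowed from another system. A time only stands in for a stage of development, and when the process runs at a different speed, the same interval delivers a different object.

Six hours is meant to deliver microscopic aggregates. Shaken S. aureus can reach 5–30 µm by then, and forms visible clumps at around nine hours. Both occur in infected joints. Even for that species, labs get mixed results, and for yours a mismatch is only a suspicion. But if your isolate aggregates slowly, both conditions could contain mostly loose cells, and you would wrongly decide that aggregation gives no protection.

So run a time course, and schedule the drug by size. Set the target from patient aspirates if you can, inspecting the whole sample for clumps first. Then grow your isolate in the final vessel and fluid lot, stain with SYTO 9, and measure each aggregate's widest span by confocal microscopy at, say, two, four, six, nine and 24 hours. Add vancomycin when the culture reaches your target, whatever killing follows. If the isolate forms both microscopic aggregates and visible clumps, test each before generalising, since size may affect the response.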